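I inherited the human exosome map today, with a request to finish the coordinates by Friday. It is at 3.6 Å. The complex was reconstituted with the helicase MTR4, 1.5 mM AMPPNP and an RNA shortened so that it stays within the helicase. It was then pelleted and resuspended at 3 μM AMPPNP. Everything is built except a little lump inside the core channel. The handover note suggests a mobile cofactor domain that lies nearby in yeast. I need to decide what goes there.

What could have reached that spot? Our RNA stops short of it, so a surface made for holding nucleotides sat bare in 1.5 mM AMPPNP. That makes AMPPNP my first candidate, whether or not MTR4 has its own copy.

I cannot trust the 3 μM figure. If 2% of the final volume came along with the pellet, I have 3 + 0.02 × 1,500 = 33 μM. Without a measured affinity, I cannot calculate the ligand away either.

I will compare the lump with a well-resolved nucleotide. If it is domain-sized or attached to a chain, I will start with protein or RNA, checking that humans conserve the yeast domain. Otherwise I will fit AMPPNP, looking for base stacking and phosphates beside lysine, arginine or magnesium. Other additives and ions come next, each refined against one half-map and judged against the second.

There is little precedent for this, so I should request a sample without AMPPNP. A convincing fit gets reported as a probable reconstitution artifact, with the assembly concentration and no mechanism. An unconvincing one stays unbuilt.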